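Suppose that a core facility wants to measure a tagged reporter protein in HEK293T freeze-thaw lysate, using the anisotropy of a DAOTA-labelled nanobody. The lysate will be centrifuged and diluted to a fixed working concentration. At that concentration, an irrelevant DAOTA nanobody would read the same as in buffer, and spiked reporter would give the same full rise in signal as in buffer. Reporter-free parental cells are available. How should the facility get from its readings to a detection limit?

Start with what the instrument records. Polarized excitation gives parallel and perpendicular emission intensities, from which the anisotropy is

r = (I_parallel − G × I_perpendicular) / (I_parallel + 2G × I_perpendicular),

where G corrects for unequal detection of the two polarizations.

A free nanobody tumbles considerably during DAOTA's lifetime of about 20 ns, so its anisotropy is low. Binding the reporter slows that tumbling. If brightness is unchanged by binding, a bound fraction f gives

r = r_free + f × (r_bound − r_free).

Detection thus depends on the size of this window and the scatter of the blank.

Lysate can narrow the window by raising the reading without any target. That happens in spun HEK293T freeze-thaw lysate with these probes, probably because of soluble DNA and RNA. When a control probe reads above its buffer value, the right response is a nuclease incubation for 1.5 hours at 37 °C before the spin, with iced and enzyme-free warm controls.

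Here, however, the control probe matches buffer and the spike gives the full window. There is no excess background to remove at this concentration, whatever causes it elsewhere. Spinning is enough, and the usual calculation applies.

1. Prepare parental lysate with the same spin and dilution as the samples.
2. Measure both intensities in lysate without probe, and subtract them from the corresponding readings before calculating r.
3. Read replicate parental blanks with the specific nanobody, and calculate their mean and standard deviation, s.
4. Spike known amounts of reporter into that lysate, keeping the probe concentration fixed, and fit a calibration curve.
5. Find the concentration corresponding to the blank mean plus 3s. Where the curve is linear with slope m, this is 3s/m.

Report that concentration as the detection limit, and assay the spun samples at the same dilution.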